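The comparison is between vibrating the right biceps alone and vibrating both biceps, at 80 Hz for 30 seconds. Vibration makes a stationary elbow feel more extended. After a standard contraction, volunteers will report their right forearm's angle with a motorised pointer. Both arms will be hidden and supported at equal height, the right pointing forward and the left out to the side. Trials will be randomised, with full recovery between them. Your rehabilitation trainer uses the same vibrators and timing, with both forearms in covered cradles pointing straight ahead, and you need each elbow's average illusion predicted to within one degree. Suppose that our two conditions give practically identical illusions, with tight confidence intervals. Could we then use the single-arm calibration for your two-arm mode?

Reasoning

Vibration drives the biceps spindles, and the brain reads their extra firing as a longer muscle. Spindle sensitivity depends on recent contraction and on earlier vibration, but the standard contraction, full recovery and random order should stop either from favouring one condition. Pointer bias does not trouble me much either, because a constant offset cancels in the comparison. Tight intervals around zero would therefore show that left vibration adds little to the right elbow's illusion in the posture tested.

That posture differs from the trainer's, though. Here the left arm points sideways, whereas the trainer puts both forearms alongside each other. If each elbow were sensed only through its own muscles, this would hardly matter. But the brain also uses the relationship between the arms, and signals from one can shift the felt position of the other. With parallel forearms, as when carrying a tray, the difference between the elbow signals directly indicates whether the hands are aligned. With the arms pointing in different directions, that comparison is less useful and may receive less weight. Vibrating one arm creates a difference, while vibrating both largely removes it. The two modes could therefore match in the experiment and still diverge in the cradles. Hiding the arms would not prevent this, since people can feel where they point.

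How much divergence could we tolerate? If the illusion were five to ten degrees, a change of ten to twenty percent would use up the whole allowance. Also, only the right elbow is being reported, so applying its value to the left assumes that the sides agree to within that same narrow margin.

I would not adopt the single-arm calibration on this result. I cannot say that the interaction will exceed a degree, but I am confident that this design leaves the risk open. Run the comparison with both forearms pointing straight ahead in the trainer's covered cradles, and measure each elbow under both single-arm and two-arm vibration.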